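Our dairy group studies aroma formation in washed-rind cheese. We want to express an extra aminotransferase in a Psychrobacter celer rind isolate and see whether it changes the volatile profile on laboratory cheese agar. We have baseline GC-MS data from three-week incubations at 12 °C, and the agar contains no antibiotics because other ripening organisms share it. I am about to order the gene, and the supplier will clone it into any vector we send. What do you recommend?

Most people would send pBBR1MCS-2, trusting its reputation across Proteobacteria. Some Psychrobacter strains apparently cannot replicate it, however, so you could pay for a perfect construct that never yields a colony. Supplying a replication module from one of the genus's own plasmids can overcome this.

Unless you already have a proven vector for this isolate, get a native-replicon shuttle such as pPS-BR, pPS-NR or a pCV-independent equivalent from the pPCV series. Check that your choice has a usable marker and an origin of transfer, and avoid close relatives of plasmids the isolate already carries.

Hold the order while you conjugate the empty shuttle into the rind isolate itself. Reports on ordinary pBBR1MCS-2 conflict, and it serves for complementation in at least one strain, so try it alongside and compare transconjugants per recipient. If the shuttle alone succeeds, replication probably explains the difference.

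Streak colonies to purity and recover the plasmid intact. Finally, grow them for three weeks on your cheese agar, reisolate Psychrobacter without the plasmid's antibiotic, and find what percentage remain resistant. Send the supplier a backbone that lasts through ripening.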